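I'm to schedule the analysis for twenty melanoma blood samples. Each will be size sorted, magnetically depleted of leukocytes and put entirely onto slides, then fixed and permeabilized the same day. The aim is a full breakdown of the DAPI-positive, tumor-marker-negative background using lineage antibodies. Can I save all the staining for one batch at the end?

Batching commits me to a panel that presumes a cell around each nucleus. But a process that keeps whatever is large and unlabelled also keeps large pieces of cells, which have no surface antigens to identify. Here that means bare nuclei, which can lead the background, well ahead of erythroblasts. I could finish with half my events unnamed and no unfixed material left.

They need their own stain, concanavalin A, and that affects the calendar, because permeabilization exposes internal membranes that also bind it.

So a pilot comes first. I'll titrate the lectin on intact cells and isolated nuclei, stain before fixation, and see whether the separation survives fixation and storage. If so, each sample gets lectin on its collection day. The final batch gets tumor markers, CD45/CD16, glycophorin A and CD41, and I'll score lectin-positive, marker-negative events as bare nuclei, aiming to classify over 90% of the background.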